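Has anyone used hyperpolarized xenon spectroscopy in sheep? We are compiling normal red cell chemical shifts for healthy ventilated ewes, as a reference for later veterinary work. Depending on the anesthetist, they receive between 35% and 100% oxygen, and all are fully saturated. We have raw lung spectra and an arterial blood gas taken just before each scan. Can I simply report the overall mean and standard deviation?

Best answer: Plot the shifts against PaO₂, the oxygen pressure on your blood gas printouts, before pooling anything. Pooling assumes that the peak stops moving once hemoglobin is loaded, an expectation taken from human blood, where shift increases with saturation. Pigs go the other way and appear to lose another 2 ppm or so from 40% to 100% oxygen while saturated throughout. Anything similar in ewes would make your normal range partly a record of anesthetists' preferences.

The pig evidence is preliminary and establishes neither sign nor size for sheep. Locate the peaks in your own averaged spectrum, refit from those positions, and estimate shift = c + m × PaO₂, checking for curvature. Repeat with the red cell minus membrane difference. The membrane should be essentially flat, so a real effect will appear in both regressions, whereas a referencing artifact cancels in the difference.

Confirm any trend within individual ewes by changing oxygen and returning to baseline, allowing about 20 minutes per step at fixed inflation. If it holds, publish your normal values at stated PaO₂.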